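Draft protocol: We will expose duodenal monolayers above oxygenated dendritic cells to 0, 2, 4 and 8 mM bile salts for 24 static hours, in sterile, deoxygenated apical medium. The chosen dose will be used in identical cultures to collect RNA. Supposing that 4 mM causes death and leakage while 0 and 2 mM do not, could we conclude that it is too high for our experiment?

Comments: Injury from hypoxia alone would be excluded by the healthy zero-bile wells. Testing one stress in clean medium does bring to mind how artificial conditions inflate sensitivity, as when dish-grown heartworm larvae succumb to drug doses that host-grown ones tolerate. Indeed, bile and commensals can each damage hypoxic epithelium yet spare it together, so bacterial co-cultures must be titrated complete.

That error requires something present in the final culture to be missing from the pilot. Your RNA cultures are equally sterile, so the conclusion would hold.

1. Run the four doses as drafted.
2. Compare viability and permeability with the zero-bile wells.
3. Given the supposed result, collect RNA at 2 mM.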